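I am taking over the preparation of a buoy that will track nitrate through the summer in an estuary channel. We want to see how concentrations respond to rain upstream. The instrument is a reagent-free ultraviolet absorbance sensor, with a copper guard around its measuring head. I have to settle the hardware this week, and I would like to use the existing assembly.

Copper next to a nitrate instrument in an estuary makes me stop and check how the measurement works. The trouble I remember belongs to Griess analysers, which reduce nitrate to nitrite and then form a dye through a diazonium intermediate. When they draw estuarine water through a copper filter, they lose a fifth to most of their signal while their standards look fine. With one of those, I would be building a plastic intake.

This sensor measures the ultraviolet light that nitrate itself absorbs. It has no reduction step and makes no dye, so whichever part of the Griess chemistry copper upsets, that part is absent here. Removing the guard would sacrifice summer fouling protection for nothing, and there is no reason to run a comparison of copper and plastic.

The preparation is therefore the ordinary one. I will clean the windows, check the pure-water blank, apply the usual temperature and salinity compensation, and schedule routine bottle samples. The buoy goes out with its copper guard on.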